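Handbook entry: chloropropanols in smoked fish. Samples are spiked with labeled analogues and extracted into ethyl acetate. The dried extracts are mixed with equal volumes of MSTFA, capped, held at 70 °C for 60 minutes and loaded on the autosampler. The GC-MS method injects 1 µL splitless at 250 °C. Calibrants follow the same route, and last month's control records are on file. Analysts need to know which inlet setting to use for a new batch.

These peaks come from derivatives already formed in the heated vial.

1. Confirm the heating step, because it determines the inlet choice. When silylation happens inside the liner, heat probably expels MSTFA too soon, and about 100 °C can work better. Here, the reaction finishes beforehand.
2. Keep the inlet at 250 °C, because it only needs to vaporize and transfer the derivatives.
3. Leave septa unpierced until injection, since the derivatives are volatile.
4. Check a matrix spike and quantify as usual, because inlet findings vary between laboratories.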